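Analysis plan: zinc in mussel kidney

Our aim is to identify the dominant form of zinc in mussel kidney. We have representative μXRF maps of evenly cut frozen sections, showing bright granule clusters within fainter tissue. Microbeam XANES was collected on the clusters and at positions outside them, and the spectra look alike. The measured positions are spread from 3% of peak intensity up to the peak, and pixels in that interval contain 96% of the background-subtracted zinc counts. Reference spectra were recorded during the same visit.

We will fit the point spectra and interpret their common form as the dominant form in the tissue. That inference would be unsafe if usable spectra had come only from enriched positions while much of the zinc lay in fainter, unmeasured tissue. Agreement among points would then be uninformative about that pool, and bulk XANES would be needed. Here the sampled interval holds 96% of the zinc, so the remainder is too small to overturn a clear majority.

1. We will calibrate all spectra against the same foil reference and apply a single normalization procedure. Repeat scans will be checked for radiation damage, and the brightest positions for self-absorption.

2. Each spectrum will be fitted as a non-negative combination of the same references over the same energy window. We will retain the simplest combination that leaves no clear structure in the residual.

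3. We will compare fitted fractions inside and outside the clusters. For each species, we will then calculate an overall fraction, f, by weighting each intensity band by the zinc counts it contains.

4. With the sampled share w = 0.96, the tissue-wide fraction lies between w × f and w × f + 1 − w. We will therefore report the interval from 0.96f to 0.96f + 0.04, together with the fitting uncertainty. These four percentage points cover any possible chemistry in the remaining pixels.

5. We will summarize results by animal and call a species dominant if its fraction remains above one half after both sources of uncertainty are allowed for. References that the spectra cannot distinguish will be reported as one group.

The existing measurements are sufficient for this aim, and no additional beamtime is planned. The report will state the zinc coverage alongside the fitted composition.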